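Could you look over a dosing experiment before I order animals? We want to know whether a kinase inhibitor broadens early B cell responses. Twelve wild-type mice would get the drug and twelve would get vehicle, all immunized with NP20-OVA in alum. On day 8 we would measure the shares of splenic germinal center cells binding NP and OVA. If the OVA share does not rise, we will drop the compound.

A quick verdict of "no broadening" could discard an active drug. At around 20 NP per OVA, hapten-specific cells nearly monopolize day 8 germinal centers, and a modest easing of competition might leave OVA binders too scarce to show it.

Start with a few untreated mice. Inject 100 µg of your lot intraperitoneally, 1:1 with alum, and stain their spleens eight days later with NP-PE and OVA tetramers.

Should both populations be plentiful, the lot is unlikely to conceal an effect this way, and you can keep it. Should OVA binders sit at a percent or two, as I expect, move to NP9-OVA, where NP leads a sizeable OVA minority, and NP3-OVA, where OVA leads.

In that case, run drug and vehicle under each conjugate, recording both frequencies, the NP:OVA ratio and germinal center size. Broadening predicts a gain for OVA under NP9 and for NP under NP3. If one specificity gains under both, count its naive precursors before interpreting the change.

Hold the main animal order until the pilot has settled which conjugates to use.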